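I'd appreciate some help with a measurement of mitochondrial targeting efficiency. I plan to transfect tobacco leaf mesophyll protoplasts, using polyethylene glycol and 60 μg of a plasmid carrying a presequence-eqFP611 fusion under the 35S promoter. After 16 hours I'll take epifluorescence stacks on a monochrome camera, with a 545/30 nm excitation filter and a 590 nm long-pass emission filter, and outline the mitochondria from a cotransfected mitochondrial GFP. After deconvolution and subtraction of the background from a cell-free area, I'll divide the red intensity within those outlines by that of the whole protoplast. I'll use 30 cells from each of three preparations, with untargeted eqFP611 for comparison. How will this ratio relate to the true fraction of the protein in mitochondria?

At face value, red intensity inside the mitochondrial outlines divided by the whole-cell red gives the fraction targeted. That holds only if nearly all the red light comes from eqFP611.

Mesophyll protoplasts, however, are packed with chloroplasts. Chlorophyll absorbs green light less well than blue, but there is so much of it that 545 nm excitation still gives substantial fluorescence. Its emission at roughly 680 to 740 nm passes straight through a 590 nm long-pass filter, and a monochrome camera cannot distinguish it from eqFP611. Cell-free background contains no chlorophyll, so subtraction leaves it in, as does deconvolution.

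Most of this light falls outside the mitochondrial outlines and inflates the denominator. For illustration, if chlorophyll contributed as much signal as the fusion, true targeting of 90% would read as roughly 45%. The error will vary with expression and chloroplast content, making weakly expressing cells look worst at import. Untargeted eqFP611 may still score lower, but it cannot calibrate the fraction, and more cells will not remove the bias.

Replace the long-pass with a band-pass of about 600 to 640 nm, and image untransfected protoplasts at identical settings to check and subtract what remains. A separate far-red image can help correct any residual chloroplast signal.

With your present filter, the ratio will underestimate the mitochondrial fraction, probably by a large and variable amount.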